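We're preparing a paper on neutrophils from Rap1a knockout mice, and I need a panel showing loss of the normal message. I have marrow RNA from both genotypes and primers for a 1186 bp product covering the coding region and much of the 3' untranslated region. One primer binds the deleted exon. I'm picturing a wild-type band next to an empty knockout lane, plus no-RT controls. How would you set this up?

Cut your PCR products with NlaIV before running the gel. Without that step, expect a band in both genotypes even with spotless no-RT controls. Two Rap1a retrocopies, intronless insertions derived from its mRNA, remain transcribed in knockouts and bind both your primers. NlaIV splits the genuine Rap1a product into 213 and 973 bp pieces while sparing the copies.

Lay out the panel as untreated and digested pairs for wild type, knockout and pure parental product from a verified cDNA clone. The last pair demonstrates that the enzyme worked to completion. Keep your no-RT lanes, and search mouse assemblies with the spliced message so you can annotate the differences between parent and copies. Hybrids of parent and copy strands can escape digestion, so clone and sequence anything equivocal.

Should the knockout yield the two pieces, hold the figure and look for contamination, a genotyping error or incomplete deletion. If wild-type marrow yields them and knockout marrow does not, label the uncut knockout band as retrocopy product and report that the normal message is undetectable.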